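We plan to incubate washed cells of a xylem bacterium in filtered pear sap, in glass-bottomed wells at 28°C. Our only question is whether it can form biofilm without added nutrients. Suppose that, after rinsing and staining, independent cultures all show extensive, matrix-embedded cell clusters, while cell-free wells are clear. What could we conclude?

Your setup pairs a native fluid with a foreign surface, which can hide an organism's ability to attach. Xylem bacteria in sap may cover bare glass poorly, probably because it lacks the cellulose of a vessel wall. That is why a weak result would call for a wall-mimicking coating.

To mislead you on a yes-or-no question, however, that effect would have to make the biofilm disappear, and you are supposing that it is plainly there. Glass may well reduce the amount, but finding more on another surface would leave the answer unchanged.

Run the ordinary wells as planned. With that result, conclude that the strain can form biofilm in unsupplemented pear sap.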